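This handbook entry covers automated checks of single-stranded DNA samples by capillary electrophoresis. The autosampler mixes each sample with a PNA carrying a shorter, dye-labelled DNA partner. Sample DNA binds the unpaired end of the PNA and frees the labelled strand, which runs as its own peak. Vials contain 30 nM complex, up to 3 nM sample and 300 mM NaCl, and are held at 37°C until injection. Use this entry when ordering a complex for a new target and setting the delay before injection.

1. Leave ten PNA bases unpaired. The six-base toehold that suffices in all-DNA systems gives away much of the available speed here, because each base up to ten adds as much as twofold. Benefits beyond ten are not established.

2. Economize on the paired region if necessary. Its length has little effect on rate, but it must survive incubation and separation. Avoid purine-rich or self-complementary PNA, which may aggregate or fold.

3. Make the labelled partner from natural D-DNA unless nucleases are a concern. Natural inputs release L-DNA more slowly.

4. Plan on 3 × 10⁴ M⁻¹s⁻¹, and regard 10⁵ M⁻¹s⁻¹ as the optimistic case. Tight PNA binding does not deliver the 10⁶ M⁻¹s⁻¹ familiar from DNA, probably because the sample must break strong PNA–DNA pairs and warmth weakens its hold on the toehold.

5. Calculate the time to 90% release as t90 ≈ 2.3/(kR), where R is the concentration of complex in excess. At 30 nM, expect about 13 to 43 minutes. The DNA rate would suggest just over a minute, and injecting then would badly understate the sample. Raising R shortens the wait but increases background.

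6. Run a time course with pure target. The planning rates come from one family of unstructured sequences, and labels or GC content can change them. Stagger vials to cover about 1 to 120 minutes, and include a blank without target.

7. Determine the final peak area independently by heating and slowly cooling a matching mixture alongside a blank. Successive injections can look alike while release is still under way.

8. Fit the areas to F(t) = F₀ + A[1 − exp(−k_obs·t)] and calculate k = k_obs/R. Repeat at 60 nM, where k_obs should double if the model holds.

9. Set the routine delay to at least 2.3/k_obs for 90% release, or 4.6/k_obs for 99%. Give standards and samples the same delay so that queue position does not affect the result.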